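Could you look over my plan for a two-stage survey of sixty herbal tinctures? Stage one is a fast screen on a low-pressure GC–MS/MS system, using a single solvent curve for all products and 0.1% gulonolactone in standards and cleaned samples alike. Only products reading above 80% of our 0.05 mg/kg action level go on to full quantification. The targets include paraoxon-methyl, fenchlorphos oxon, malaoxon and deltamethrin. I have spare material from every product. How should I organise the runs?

Fix the cutoff first, because it could clear products that exceed your action level. Against solvent curves, paraoxon-methyl and fenchlorphos oxon can show about half their true concentration instead of the expected enhancement. Gulonolactone may cause this in combination with herbal matrix, even while it helps deltamethrin.

1. For now, forward anything above roughly 0.025 mg/kg for those two compounds, including borderline readings. Do not extend this rule to malaoxon. It has little evidence behind it, so test each type of tincture.
2. Bracket 0.05 mg/kg with matching solvent standards (A), spikes after cleanup (B) and spikes before extraction (C). Inject triplicates with and without protectant, and subtract unspiked signals.
3. Use B/A to detect measurement losses and C/B to detect preparation losses. Require every target to reach a C/A of 70–120% with RSD within 20%.
4. Where B/A causes a failure, try a second injection without protectant, or use standard addition. Where C/B does, revise the cleanup.
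5. Challenge the final screen with independent spikes at the action level, and make sure that it flags them before you clear any product.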